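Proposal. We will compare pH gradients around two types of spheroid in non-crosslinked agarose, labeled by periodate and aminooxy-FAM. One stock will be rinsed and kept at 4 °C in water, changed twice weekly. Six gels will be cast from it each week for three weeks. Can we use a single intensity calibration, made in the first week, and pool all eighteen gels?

Review. Pooling treats the stock as constant, although its storage amounts to a continuing wash. Anything that sheds excess label gradually will differ each time it is sampled. Agarose sheds free FAM over weeks, probably because its network delays release, and roughly a fifth of the signal can still be mobile at the end of your schedule. Later gels will be dimmer, and the first calibration will make them seem more acidic.

Remove the unbound dye before starting. Per 150 mg dry agarose, dissolve in 20 mL DMSO, precipitate with acetone and soak overnight in 200 mL acetone. Rinse, dry and store sealed, dark and cold. Unlike water washing, this leaves no detectable mobile dye. Before considering a shared calibration, show that several photobleached spots in a recast gel fail to recover, whatever the washes look like.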